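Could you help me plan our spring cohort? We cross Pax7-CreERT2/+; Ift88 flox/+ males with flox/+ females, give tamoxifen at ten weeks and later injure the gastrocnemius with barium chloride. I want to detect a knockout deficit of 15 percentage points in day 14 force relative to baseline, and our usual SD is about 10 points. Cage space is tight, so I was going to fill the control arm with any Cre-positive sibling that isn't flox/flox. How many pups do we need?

Plan on about 64 pups, and reserve the control arm for Cre-positive +/+ mice. Two thirds of your proposed controls would lose one Ift88 allele in their muscle stem cells, which can be enough to reduce cilia and weaken regeneration. If they had half the knockout deficit, your 15-point gap would read as 10, and you would need 16 mice per arm.

1. Calculate n ≈ 16(10/15)², which rounds up to eight per arm for 80% power at the 5% level.
2. Breed 8 × 8 pups, as Cre-positive +/+ and Cre-positive flox/flox each arise once in eight births on average.
3. Give both arms tamoxifen, and express tetanic force on days 7 and 14 relative to each animal's preinjury value.
4. Confirm cilia loss on about 20 uninjured fibers per mouse, in at least four mice per genotype. Count PAX7-positive cells with a detyrosinated tubulin shaft at the FOP-marked base.
5. If space allows, keep heterozygotes as a third arm. Their deficit has not been measured precisely, and this would show its size in your colony.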